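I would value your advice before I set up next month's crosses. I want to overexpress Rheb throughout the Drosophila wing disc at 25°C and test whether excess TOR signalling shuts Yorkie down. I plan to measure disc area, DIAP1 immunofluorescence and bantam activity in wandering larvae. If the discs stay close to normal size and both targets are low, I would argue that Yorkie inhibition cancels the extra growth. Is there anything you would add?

I would add transcriptional reporters, because your present measurements could all come out as predicted without showing that Yorkie is inhibited. Abnormally high TOR lowers DIAP1 strongly and also lowers bantam activity, yet Yorkie reporters show no detectable change and Yorkie stays bound at bantam. TOR is likely bypassing Yorkie and reducing DIAP1 after transcription.

Begin by building separate stocks carrying your driver with fj-lacZ and with the diap1 enhancer reporter 2B2C-lacZ. You can add ex-lacZ, but do not depend on it alone.

Cross each stock to a control, to Rheb and to Yorkie RNAi, all at 25°C, and dissect at the same stage. Image DIAP1 or your bantam readout together with the reporter, using identical settings across genotypes. Keeping one driver and temperature prevents differences in setup from passing for differences between readouts.

Look at the Yorkie RNAi discs first, and throw out any reporter that has not dropped. Then look at the Rheb discs. A fall in the remaining reporters points to reduced Yorkie output. Steady reporters give you no reason to blame Yorkie, even with very faint DIAP1. Describe that as no detectable change, since long-lived lacZ could conceal a modest decline.

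Deal with size separately, because cell death under high TOR can hide extra growth in a normal-sized disc. Stain for active caspase, and add crosses expressing DIAP1 alone and DIAP1 with Rheb. DIAP1 causes no overgrowth by itself, but expect it to make discs overexpressing Rheb throughout about three-quarters larger.

If the readouts conflict and you want to examine binding, Yorkie chromatin immunoprecipitation is workable. Collect 150–200 discs per genotype and include IgG, unrelated-locus and Yorkie-knockdown controls. Normal enrichment at diap1 is two- to threefold, and the assay tells you only about binding.

Base your statement about Yorkie on the validated reporters, and leave Yorkie inhibition out of the growth argument unless they fall.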